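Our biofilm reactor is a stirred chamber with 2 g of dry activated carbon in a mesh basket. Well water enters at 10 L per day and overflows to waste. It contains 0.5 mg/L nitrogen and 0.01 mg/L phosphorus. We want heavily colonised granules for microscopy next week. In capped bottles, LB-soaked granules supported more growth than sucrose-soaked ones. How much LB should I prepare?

Prepare sucrose instead, at 24 mg per dry gram. Your bottles held one small ration of minerals, which favoured LB, but the chamber is continually resupplied. Concentration × flow × time ÷ dry mass gives 20 mg nitrogen and 0.4 mg phosphorus per gram over eight days, exceeding the roughly 1.2 mg and 0.26 mg required. Because sucrose stays adsorbed, it can then yield several times more biofilm. Image near day eight, as the peak passes. Evidence across waters is thin, so verify this with LB in a separate chamber.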